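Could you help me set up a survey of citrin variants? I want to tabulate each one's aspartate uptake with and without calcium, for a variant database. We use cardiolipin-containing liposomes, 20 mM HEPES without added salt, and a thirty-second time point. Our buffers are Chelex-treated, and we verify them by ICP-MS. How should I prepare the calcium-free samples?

Stray calcium is the usual worry, but your resin treatment and metal analysis cover that. I'd look instead at what else disappears when you leave something out altogether. Its general physical effects go too, and get attributed to the specific action you had in mind. In fly neurons, even a silencing RNA with no target can activate an energy sensor, so controls expressing no such RNA make the response look gene-specific.

Your calcium would also be supplying counter-charges to cardiolipin. Without it, every working variant could be entered as calcium-dependent.

In low salt, chelation without replacement can abolish uptake, apparently by destabilising the liposomes, although citrin works equally well with or without calcium when magnesium is present. So reconstitute with 5 mM EGTA and about 3 mM ultrapure MgCl₂. Keep about 1.5 mM free magnesium in both assay conditions, and include magnesium in the column and wash buffers. Before starting the survey, run the transport domain alone. If calcium stimulates that too, the response isn't coming from the sensor.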